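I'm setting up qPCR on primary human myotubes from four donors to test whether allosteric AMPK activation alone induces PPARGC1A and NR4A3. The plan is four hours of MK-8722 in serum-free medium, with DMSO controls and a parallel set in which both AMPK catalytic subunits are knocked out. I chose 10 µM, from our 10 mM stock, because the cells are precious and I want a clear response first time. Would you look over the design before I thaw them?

I would lower that dose. MK-8722 at 10 µM can cut mitochondrial ATP production in muscle cells, and AMP can contribute substantially even at 2 to 3 µM. Any induction could therefore overstate what allosteric activation achieves. Your knockout would look reassuring either way, because AMP also needs AMPK to deliver this signal.

**First, spend one plate on a pilot.** Use the same differentiation stage, medium and four-hour exposure as planned. Include DMSO, phenformin as an energy-stress control, and MK-8722 at 0.1, 0.3, 0.6, 1, 3 and 10 µM.

**Second, run three blots.** Phospho-ACC and phospho-raptor tell you whether AMPK is working. Phospho-Thr172 alerts you that you may have overshot.

**Third, make the decision everything else depends on.** Read upward from the bottom dose and stop at the first with strong substrate bands and roughly basal Thr172. A flat Thr172 band does not mean the drug failed, since allosteric activation can occur without it rising.

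**Fourth, check the route.** Confirm that oxygen consumption holds up at your chosen dose, however healthy the cultures look. If Thr172 rises at every effective dose, the cause could be stress or protection from phosphatases. To tell which, compare cells expressing normal γ1 with cells expressing the AMP-insensitive R299G variant, where only the AMP-driven part should diminish.

**Fifth, treat all four donors and collect RNA.** Keep a sister well from each to confirm the blot pattern, and retain the knockout as a test of AMPK dependence.

If you cannot spare the pilot plate, go with 1 µM. Make a 1 mM intermediate in DMSO and dilute it 1:1,000 into medium, with 0.1% DMSO in the controls. Support for that dose is limited to short-term signalling and respiration and does not extend to gene expression, so those sister wells become especially valuable.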